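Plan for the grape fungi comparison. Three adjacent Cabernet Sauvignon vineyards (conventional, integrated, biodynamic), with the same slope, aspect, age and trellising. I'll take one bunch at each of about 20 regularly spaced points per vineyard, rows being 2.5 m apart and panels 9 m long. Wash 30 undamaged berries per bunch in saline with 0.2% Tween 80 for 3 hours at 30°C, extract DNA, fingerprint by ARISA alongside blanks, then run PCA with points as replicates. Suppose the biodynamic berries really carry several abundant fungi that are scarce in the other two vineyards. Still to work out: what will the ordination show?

Your ordination depends on whether the difference on the berries survives washing and fingerprinting. Three hours at 30°C could let some yeasts grow, but intact berries in saline supply little food, and lag should limit growth to roughly a doubling or so. That could shift peak heights, but is unlikely to erase several abundant fungi. Similarly, ARISA can merge species with matching fragment lengths or amplify them unevenly, but it would have to hide nearly all of your distinguishing fungi to lose the pattern.

The other issue is that each farming system occupies one block. Neighbouring bunches may share inoculum and microclimate, so your 20 points replicate the vineyard, with only one vineyard per system. Matching slope, aspect, age and trellising reduces location effects without removing them. This matters for attributing the difference to management, but you have supposed that the difference exists, and PCA will display it whatever its cause. Local patchiness would obscure it only if variation among bunches rivalled the shift between vineyards, which is less likely with several abundant fungi differing together.

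Expect the biodynamic samples to form a distinguishable group along one of the leading components, probably the first, with the peaks from those fungi loading in that direction. There will be scatter and perhaps some overlap, while the conventional and integrated samples may overlap each other considerably. You can report that this biodynamic vineyard has a distinct berry fungal community. Attributing that to biodynamic farming generally would require additional independent vineyards.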